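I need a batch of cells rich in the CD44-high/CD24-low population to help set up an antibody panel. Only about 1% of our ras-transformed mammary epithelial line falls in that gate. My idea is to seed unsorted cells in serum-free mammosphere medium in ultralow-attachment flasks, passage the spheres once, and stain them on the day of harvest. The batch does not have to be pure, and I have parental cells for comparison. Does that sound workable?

Yes, go ahead. This medium causes trouble when sorted fractions are expanded on adherent plastic, where stem-like cells give rise to epithelial CD24-high cells within a couple of weeks and the non-stem fraction dies. Keeping both for a month is a job for attached culture in supplemented medium with 10% serum. Your flasks prevent attachment, however, and losing non-stem cells is exactly how you get the enrichment you want.

Seed a single-cell suspension and let spheres develop for about a week. Collect them, dissociate gently and reseed in fresh mammosphere medium in the same type of flask. After the second round, dissociate again and stain for CD44 and CD24 with a viability dye, using your parental cells to place the gates.

Expect considerable cell death, so start generously. Stem-like cells may well make up most of the survivors. Enrichment is inconsistent from one group to another, so measure the proportion in your harvest before using it for the panel.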